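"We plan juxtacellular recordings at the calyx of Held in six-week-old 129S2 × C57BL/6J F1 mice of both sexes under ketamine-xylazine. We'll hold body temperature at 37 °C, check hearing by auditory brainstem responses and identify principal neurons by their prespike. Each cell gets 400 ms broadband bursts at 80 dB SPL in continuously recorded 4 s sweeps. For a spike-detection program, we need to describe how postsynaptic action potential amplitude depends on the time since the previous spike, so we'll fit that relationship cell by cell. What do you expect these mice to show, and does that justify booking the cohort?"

Principal neurons of the medial nucleus of the trapezoid body fire spontaneously and reach several hundred spikes per second during loud sound. At intervals of a few milliseconds, incomplete recovery of sodium channels and residual potassium conductance reduce and slow the action potential. Juxtacellular amplitude should therefore be smallest at the shortest intervals and recover toward a plateau over milliseconds to tens of milliseconds, with a depth that varies between cells.

Poor hearing could prevent those short intervals from occurring. C57BL/6J mice develop progressive hearing loss and some 129 substrains hear poorly, but these hybrids are young, the stimulus is loud and broadband, and brainstem responses will be checked. The synapse is mature at six weeks, controlled temperature protects channel kinetics, and ketamine-xylazine leaves brainstem responses robust. The prespike establishes cell identity.

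Short intervals will come mainly from the bursts and long ones from silence, so short-interval spikes also carry more cumulative adaptation and more sound-evoked background. That would complicate extracting a pure channel recovery constant. A detection program, however, must handle spikes under exactly those conditions, so the empirical relationship is the useful one. Continuous sweeps preserve the preceding spike time, and 3.6 s of silence per sweep supplies the recovered end of the curve. Seal drift should affect short and long intervals alike because they alternate every four seconds, while fitting each cell separately absorbs differences in electrode contact. Occasional transmission failures can be recognized as a prespike and synaptic potential without the subsequent spike.

These mice should show reduced amplitudes at short intervals with rapid recovery, and even cells with shallow dependence will inform the program. There is little risk that the design will fail to deliver the required description, so booking the cohort is justified.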